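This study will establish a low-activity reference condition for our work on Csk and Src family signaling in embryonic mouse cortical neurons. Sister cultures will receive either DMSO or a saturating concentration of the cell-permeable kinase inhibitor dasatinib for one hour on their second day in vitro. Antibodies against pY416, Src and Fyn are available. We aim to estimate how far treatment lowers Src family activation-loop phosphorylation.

The natural first choice is to blot whole lysates and normalize pY416 to total kinase. That choice can mislead when a treatment affects only one cellular pool. After Csk knockdown, for example, activation near the plasma membrane is probably diluted by unaffected internal kinase, and a surface-biotin pull-down compared with its input is more informative.

Dasatinib, however, enters cells and binds the kinases directly, both at the surface and in internal compartments. At a saturating concentration, no compartment is expected to be spared. We will therefore use whole lysates. A ratio of pull-down to input could even conceal this effect, since both signals should fall.

The work will proceed as follows.

1. Each independent dissection will count as one biological replicate, with sister wells randomly assigned to drug or vehicle. A pilot will supply the variance used to fix the replicate number.
2. Wells will receive equal DMSO concentrations and be inspected for detachment before harvest.
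3. Paired wells will be lysed directly in hot SDS sample buffer, without a drug-free recovery period.
4. A dilution series will establish unsaturated loads. Each pair will run on the same membrane and be probed for pY416, with total Src, total Fyn and total protein measured from the same samples.
5. Background-subtracted pY416 will be divided by total Src. Because the phospho-antibody also recognizes Fyn, we will confirm that both kinases remain steady relative to total protein.
6. Technical replicates will be averaged, and each treated value will be divided by its paired vehicle value. The logarithms of these ratios will be tested against zero with a one-sample t test.
7. We will report the fraction of signal remaining with its 95% confidence interval. If treated bands fall below the quantifiable range, we will report an upper bound instead.

The result will be described as a cell-wide change in Src family phosphorylation, without attribution to an individual kinase.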